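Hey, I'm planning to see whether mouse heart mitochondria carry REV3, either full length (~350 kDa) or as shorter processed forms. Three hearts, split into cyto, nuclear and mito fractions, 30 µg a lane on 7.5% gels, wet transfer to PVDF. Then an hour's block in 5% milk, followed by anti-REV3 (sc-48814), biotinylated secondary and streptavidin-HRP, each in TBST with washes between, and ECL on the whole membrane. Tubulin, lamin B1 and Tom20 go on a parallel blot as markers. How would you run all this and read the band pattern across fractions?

The light on this blot reports where streptavidin-HRP binds, which includes any protein carrying its own biotin. Heart mitochondria are rich in these: pyruvate carboxylase runs near 130 kDa, and the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylase run near 75 kDa. Acetyl-CoA carboxylase 2 may add a band near 280 kDa. Their biotin is covalently attached and survives SDS-PAGE, and they should far outnumber a scarce polymerase. Milk will not mask them, and its free biotin is washed away before streptavidin is added.

With no REV3 present at all, the blot would therefore show strong, reproducible, mitochondrially enriched bands near 75 and 130 kDa, looking just like processed forms. Clean fraction markers would reinforce the mistake, because these proteins really are mitochondrial.

Real signal could also be hidden. A 350 kDa protein moves only a short way into a 7.5% gel and transfers poorly, so a missing mitochondrial band means little unless full-length REV3 is detected in the nuclear lane or a positive control.

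The detection should be changed to a directly HRP-conjugated secondary, with a matched blot lacking primary antibody. If biotin amplification is essential, the membrane needs blocking with unlabelled streptavidin and then free biotin before the primary, again with a no-primary control. A 3–8% Tris-acetate gel and a cold overnight transfer with reduced methanol and a little SDS suit REV3, while the markers need a higher-percentage gel to resolve the 16 kDa Tom20. Any band persisting without primary is background. A primary-dependent band that follows Tom20 beyond what lamin B1 carryover explains is a candidate, but should be called REV3 only after confirmation by Rev3l depletion in mouse cells or by mass spectrometry.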